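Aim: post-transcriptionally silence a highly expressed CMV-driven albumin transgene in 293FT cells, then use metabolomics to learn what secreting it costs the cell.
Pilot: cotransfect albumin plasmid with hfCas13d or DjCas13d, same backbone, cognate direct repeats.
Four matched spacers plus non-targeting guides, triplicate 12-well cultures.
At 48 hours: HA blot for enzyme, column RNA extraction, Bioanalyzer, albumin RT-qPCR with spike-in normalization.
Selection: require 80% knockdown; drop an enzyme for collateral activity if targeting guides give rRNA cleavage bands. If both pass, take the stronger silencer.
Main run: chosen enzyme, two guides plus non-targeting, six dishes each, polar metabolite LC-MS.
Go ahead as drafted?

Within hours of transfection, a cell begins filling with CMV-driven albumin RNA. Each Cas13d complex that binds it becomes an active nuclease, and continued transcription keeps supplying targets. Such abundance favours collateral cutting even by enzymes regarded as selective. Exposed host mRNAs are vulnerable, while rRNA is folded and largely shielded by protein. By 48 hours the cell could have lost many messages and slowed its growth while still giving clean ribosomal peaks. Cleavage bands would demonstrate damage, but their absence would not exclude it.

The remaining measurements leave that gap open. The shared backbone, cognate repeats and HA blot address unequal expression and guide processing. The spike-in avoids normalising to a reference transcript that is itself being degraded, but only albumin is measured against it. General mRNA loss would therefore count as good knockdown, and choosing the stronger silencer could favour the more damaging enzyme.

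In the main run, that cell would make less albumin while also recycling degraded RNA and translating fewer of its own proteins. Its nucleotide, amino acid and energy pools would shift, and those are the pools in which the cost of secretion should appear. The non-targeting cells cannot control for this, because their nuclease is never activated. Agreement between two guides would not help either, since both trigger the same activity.

Should bands still disqualify an enzyme, then? That would be a fair comparison only if both orthologs divided their stray cuts between rRNA and mRNA in similar proportions. If their preferences differ, the rule could discard the enzyme that does less harm to messages. Argument cannot tell us whether these two differ in that way. Experimental evidence, though limited, is that they can: hfCas13d sometimes fragments rRNA while disturbing relatively few genes, and DjCas13d can leave rRNA intact while disturbing many more. Loss of an untargeted reporter can track that wider damage, and would show which enzyme is cleaner here.

Change the selection rule before going ahead, and give rRNA bands no part in it. Put mCherry in the shared backbone, keep the four spacers and triplicate wells, and measure background-subtracted fluorescence at fixed exposure at 48 hours. For each enzyme, divide the signal with each albumin guide by that with its own non-targeting guide. Among combinations reaching 80% knockdown, take into metabolomics the enzyme and two guides with ratios nearest one. If the enzymes differ by no more than replicate variation, decide by triplicate RNA-seq on the pilot extracts.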